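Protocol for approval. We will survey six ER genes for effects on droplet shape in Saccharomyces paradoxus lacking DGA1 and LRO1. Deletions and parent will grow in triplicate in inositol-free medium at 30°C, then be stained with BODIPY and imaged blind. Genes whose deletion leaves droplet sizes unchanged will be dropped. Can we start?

Comments. Candidates are being eliminated on one gentle condition. Machinery that is seldom stretched can lose a part without visible harm. Grey mould's antioxidant genes can seem unnecessary on detached tomato leaves yet matter on other hosts, possibly because those attack it more strongly.

Your equivalent of the easy host may be a culture with little lipid to store. In S. cerevisiae, this genotype makes only sparse, small steryl ester droplets at 30°C, and even seipin loss is easily overlooked. I suspect that you would drop real hits. Growth at 37°C raises that species' steryl esters and droplet number and exposes the defect, but yours needs a pilot.

1. Make a seipin deletion in your background.
2. Grow it and the parent from OD600 0.1 for 24 hours at both 30°C and 37°C.
3. Confirm viability and stationary phase, since S. paradoxus can be less heat tolerant.
4. Run the survey at 37°C if the parent gains droplets and the deletion's size distribution is clearly abnormal. Otherwise, drop no genes yet.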